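To isolate DNA that cleaves itself, one collects the faster-running product from a gel. Intact strands folded by leftover salt can run equally fast and be collected instead. Desalting and heating before loading keep them out of the band.

To measure secreted amyloid precursor protein, one quantifies a blot band. Detergent extraction also brings in the full-length protein, which runs almost level with it and inflates the value. In both methods, sample handling puts something extra at the position being read.

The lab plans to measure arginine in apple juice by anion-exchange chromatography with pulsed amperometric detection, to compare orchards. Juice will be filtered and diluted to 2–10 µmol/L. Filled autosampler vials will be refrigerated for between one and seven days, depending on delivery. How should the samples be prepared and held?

Arginine elutes almost immediately, so anything else that the column fails to hold can be counted with it. Here the handling step to watch is the choice of vial. Unwashed glass raises the reading, despite its reputation for adsorption, by roughly 0.6 µmol/L when fresh and 2.5 after a refrigerated week. Early deliveries would look richer. Juice may bring its own interference, which needs a separate check.

1. Use polypropylene vials for samples, standards and blanks.
2. Before accepting any vial type, inject water held in it briefly and for seven days. Keep samples above twenty times any apparent arginine found.
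3. If glass is unavoidable, soak it in detergent for 12 hours, rinse thoroughly with pure water and dry at 80 °C. Repeat the stored blanks, as washing is only known to clear fresh ones.
4. Confirm a few juices by an independent separation.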